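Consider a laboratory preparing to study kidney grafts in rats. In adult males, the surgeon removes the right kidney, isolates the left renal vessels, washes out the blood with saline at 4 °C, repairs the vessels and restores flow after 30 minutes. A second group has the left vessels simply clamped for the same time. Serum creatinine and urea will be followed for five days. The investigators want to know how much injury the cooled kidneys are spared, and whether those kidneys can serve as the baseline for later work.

Creatinine and urea accumulate when the sole remaining kidney filters poorly, so they reflect everything done to it, including the flush. Thirty minutes of warm clamping is mild: both rise on day 1 and are falling by day 3, and necrosis clears by about day 5. Cold saline can raise the peak and prolong injury through day 5. Plausibly, unbuffered salt solution replaces buffered blood just as sodium pumps fail, promoting swelling. These kidneys therefore cannot be assumed protected.

1. Change the baseline flush to a preservation solution, such as histidine-tryptophan-ketoglutarate (HTK), at 4 °C. This choice matters most. Saline is similarly harmful at 4 and 15 °C, whereas HTK injures less, especially at 4 °C.
2. Include shams, unflushed clamping, and vessel incision and repair without flushing. Test both fluids at both temperatures, with equal ischemia in all ischemic groups.
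3. From a pilot, estimate the day 1 creatinine difference between saline and clamping, d, and the standard deviation, s. Use about 16(s/d)² + 1 rats per group, plus losses, for 80% power at two-sided α = 0.05.
4. Measure creatinine and urea at baseline and on days 1, 3 and 5. Allow animals for necrosis scoring on each postoperative sampling day. Histology separates best on days 3–5.
5. If measuring ezrin, a membrane-cytoskeleton linker, expect flushing to lower it by about a third. Use the removed kidney as the reference and normalize to protein disulfide isomerase, since cold may disturb actin and tubulin.
6. Confirm that shams stay normal and clamp-only rats are recovering by day 3. Compare fluids under identical surgery before blaming technique.

The evidence is limited to male F344 rats without transplantation, and laboratories disagree, so check the pattern with these controls. It may not hold for females, humans or longer ischemia. Neither an advantage of HTK over no flush nor a causal role for ezrin is established.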